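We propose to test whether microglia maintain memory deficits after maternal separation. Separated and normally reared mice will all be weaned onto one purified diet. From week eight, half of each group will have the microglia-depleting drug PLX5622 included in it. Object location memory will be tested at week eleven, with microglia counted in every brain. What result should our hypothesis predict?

Incomplete depletion is the customary objection, but the counts will reveal it. Rescue designs also invite the question of whether the control treatment adds an insult, since a deficit might then require both. In newborn rats, injected empty liposomes can alter microglia, so clodronate may prevent an impairment partly of the experimenter's making.

That requires a delivery method that challenges the animal. These controls simply keep eating their usual food, with no particles, anesthetic or needle. They are already uninjected animals, and a saline group would control for nothing.

The four groups should go ahead as proposed. The hypothesis predicts a separation deficit on plain diet that shrinks on medicated diet. Test this as the interaction of rearing with diet, and report its confidence interval.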